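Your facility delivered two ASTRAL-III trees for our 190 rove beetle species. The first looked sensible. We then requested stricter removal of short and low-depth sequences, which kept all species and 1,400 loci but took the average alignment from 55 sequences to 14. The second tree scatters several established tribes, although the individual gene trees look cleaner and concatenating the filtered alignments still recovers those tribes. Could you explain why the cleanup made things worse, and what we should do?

Most likely, the filtering left the gene trees too sparse for ASTRAL-III, with about 93% of species missing per locus, up from 71%. It works from sets of four species that occur together in a gene tree. With evenly spread gaps, a given set would appear in about nine loci before filtering, whereas about 97% of sets would now appear in none. ASTRAL-III also builds its search space from the gene trees, and can miss good solutions when they are very incomplete. Concatenation still recovering the tribes suggests the signal has survived.

We would first rerun the filtered gene trees with Asteroid and unweighted ASTER (the newer ASTRAL), which handle such sparse data better. Adding the Asteroid tree to ASTRAL-III's search with `-e` may also restore the tribes. A quick diagnostic is to score the first species tree against the filtered gene trees using ASTRAL-III's `-q` option. If it beats the second tree, the search failed. If not, sparse or uneven sampling is the likelier limit.

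For the final analysis, we recommend an intermediate filter that keeps roughly 35 to 45 sequences per locus, masking low-depth bases and removing only the shortest fragments. That still leaves about 80% missing, where weighted ASTRAL can lose its usual advantage if gaps are scattered, though the threshold is uncertain. We would therefore rebuild the gene trees and compare Asteroid, unweighted ASTER and ASTRAL-III, flagging conflicting clades and checking how many loci each displaced species retains. Those with only a handful may need resequencing or omitting.

Until then, please use the first tree as your working result, with the filtered concatenation as supporting evidence.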